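## Deleting a domain can raise the protein's level

In mouse pro-B cells, homozygous deletions that remove the C-terminal CRD1 domain of the transcription factor Pax5 raise its protein level roughly two- to threefold. Replacing one mutant allele with a null (Δ/−) brings protein nearer normal and worsens the developmental defect. The usual comparison of homozygotes (Δ/Δ) with wild type (+/+) therefore changes both domain and dose, and may understate the domain's importance even when the defect is already strong.

The likely explanation is that extra weakened protein partly compensates. However, Δ/− might overstate the defect, because one copy may supply too little protein when Pax5 first switches on, even if surviving cells later show enough. The rise may reflect lost self-repression, but this is not established.

## Phenotype the deletion over a null

For deletions that overexpress, study both doses. This requires a null line and extra crosses.

1. Cross Δ/+ with +/− mice to obtain one quarter each of Δ/−, +/−, Δ/+ and +/+ offspring. Intercross Δ/+ mice for Δ/Δ.
2. Measure protein in stage-matched Δ/−, Δ/Δ, +/− and +/+ cells. Intracellular flow cytometry is workable, with an antibody against a retained region (amino acids 154–284 for C-terminal Pax5 deletions). Subtract the background of non-expressing cells, and express fluorescence relative to +/+.
3. Phenotype these genotypes side by side. For Pax5, count bone marrow pro-B, pre-B and immature B cells at 3–5 weeks. Identify pro-B cells without CD19, which the severest mutants largely lack. The +/− control shows what losing one normal copy does, but cannot exclude a one-copy effect on a weakened allele.

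## Stain new alleles first

For another allele or factor, stain Δ/Δ and +/+ cells from several littermates together, as in step 2. If protein is unchanged, use homozygotes. If it is roughly doubled or more, follow the steps above. For smaller rises, add Δ/− when the defect's size matters. This check shows whether dose is mismatched, but not why, or whether the excess compensates.

## Decide what to compare

The effect is known for two overlapping Pax5 deletions in early mouse B cell development, and is not established elsewhere. Deleting the neighbouring CRD2 domain alone raises protein only slightly.

Homozygotes suffice when protein is unchanged, as with Pax5 octapeptide or partial homeodomain deletions, or when you are modelling the homozygous mutation itself. They also suffice for testing lineage commitment of CRD1-lacking cells in culture, where one and two copies give the same answer.

Otherwise, when homozygotes overexpress, report both doses with their protein levels. Trust conclusions that hold at both, and report differences as dose-dependent.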